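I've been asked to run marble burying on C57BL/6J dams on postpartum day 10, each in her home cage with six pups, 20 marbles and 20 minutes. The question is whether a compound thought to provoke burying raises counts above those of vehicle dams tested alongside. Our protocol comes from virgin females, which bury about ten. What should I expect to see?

I'm carrying a protocol over to a different class of animal, and expectations carried over that way lean toward the class they came from. Here ten will be much too high. Dams with pups bury about one marble, in a familiar cage or a new one. Showing a decrease would mean removing the litter, and I couldn't take the dose from virgins either, since repeated low-dose citalopram can suppress burying in separated dams while sparing virgins.

But a floor only hides movement downward. I'm looking for a rise, and my comparison is with vehicle dams, so the virgin figure never enters the answer.

I expect controls at zero to two, and higher counts in treated dams if the compound acts as proposed. The pups stay, and I'll count marbles at least two-thirds covered as usual.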